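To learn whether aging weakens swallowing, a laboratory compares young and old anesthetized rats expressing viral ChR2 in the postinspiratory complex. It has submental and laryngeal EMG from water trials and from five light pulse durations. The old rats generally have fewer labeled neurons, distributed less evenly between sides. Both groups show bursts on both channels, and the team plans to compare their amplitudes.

**1. Start by sorting responses by peak order and pulse dependence. How is this done?**

Subtract the submental peak time from the laryngeal one, and regress burst duration on pulse duration per rat and pattern. Accept swallows when the difference is positive, activity outlives short pulses, and the slope is roughly zero. Give clear paired bursts with a negative difference and positive slope their own atypical category. Keep mainly laryngeal responses and absent responses as two further categories, flagging uncertain cases.

**2. Why would comparing all paired bursts mislead?**

Scant, unbalanced expression can activate both muscle groups in reverse order, only for as long as the light lasts. Averaging these events with swallows could make poor transfection look like aging. Amplitude cannot separate them, because even true light-evoked swallows may have half the submental amplitude of water swallows.

**3. What should precede any claim about age?**

The pattern is tentative in mice and unconfirmed in rats. The team should validate its rules on water trials, relate categories to blinded cell totals and asymmetry, and present atypical animals separately.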